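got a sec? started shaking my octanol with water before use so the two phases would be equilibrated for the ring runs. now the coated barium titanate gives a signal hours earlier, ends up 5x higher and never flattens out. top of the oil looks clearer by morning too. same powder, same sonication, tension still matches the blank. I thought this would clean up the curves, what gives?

My bet is that the wet octanol is clumping your powder, and the clumps are settling onto the interface. Octanol takes up nearly 5 wt% water, which can destabilize coated particles, probably by weakening their charge repulsion, and shaking adds fine droplets that bridge them together. Barium titanate is dense, so the top clears while the ring feels an ever thicker sediment, even if nothing adsorbs. Unchanged tension fits, though particles can adsorb without shifting it much.

To check, sonicate your usual loading into three vials: dry octanol, shaken octanol, and shaken octanol centrifuged clear before adding powder. Match your cell's material and oil depth, since both can affect settling. Compare them overnight, or for a full run if that's longer.

If only the uncentrifuged wet one settles fast, it's droplets. Saturate by resting octanol over water for two days at run temperature, then draw from the top. Keep the temperature steady during sonication too, since swings can bring water out as haze.

If both wet ones settle, dissolved water is enough, and you'll want a different or more firmly bound coating. Meanwhile, go back to dry octanol over octanol-saturated water with fixed timing. It still takes up water, so your old curves may be a slower version of the same thing. Stand a vial of dry dispersion over water alongside, and use only the data from before a deposit builds up.

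Before trusting either set, halve the oil depth at the same concentration. Sediment should give a much smaller late signal, while a saturated adsorbed layer should barely change. If depth matters, spread a known dose directly at the interface under clean oil.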